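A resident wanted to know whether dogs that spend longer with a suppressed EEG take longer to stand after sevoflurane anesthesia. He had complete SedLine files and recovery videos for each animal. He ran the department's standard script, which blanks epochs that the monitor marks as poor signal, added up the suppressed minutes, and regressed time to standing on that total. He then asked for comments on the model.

Reopen the blanked epochs and read the raw EEG alongside suppression ratio and muscle activity. SedLine sometimes marks heavy suppression as artifact in motionless dogs, so your deepest animals may be the most undercounted. Count flat periods with little muscle activity and good impedance, then refit and compare slopes. Examine unflagged periods as well, because they can be equally suppressed. Limited evidence puts average artifact at peak suppression above awake values for sevoflurane but below them for isoflurane and propofol, for unknown reasons, so flags cannot substitute for that recount.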